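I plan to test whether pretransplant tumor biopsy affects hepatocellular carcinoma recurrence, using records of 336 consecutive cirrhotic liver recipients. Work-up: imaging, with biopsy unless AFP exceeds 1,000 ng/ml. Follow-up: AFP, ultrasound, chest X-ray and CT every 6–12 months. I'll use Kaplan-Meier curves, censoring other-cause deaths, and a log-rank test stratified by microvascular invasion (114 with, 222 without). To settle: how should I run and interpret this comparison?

I'll follow a patient from work-up to recorded recurrence. The first fork is AFP: above 1,000 ng/ml, the patient enters the unbiopsied group. Such levels strongly predict recurrence, plausibly by severalfold, whereas needle seeding affects roughly a few percent of biopsies. Selection could easily outweigh the harm I am seeking.

Next the liver is removed, taking any intrahepatic needle track with it and leaving cells in the body wall, peritoneum or circulation. Stratifying by microvascular invasion captures only part of that risk, since AFP remains prognostic within both strata. Invasion is also assessed after biopsy, so it is not strictly a baseline variable.

Finally, surviving cells must be detected. AFP-secreting recurrences may be noticed sooner, again disadvantaging the unbiopsied group, although a shift of months matters much less than the initial selection.

I would expect the planned log-rank test to make biopsy look harmless or protective, and neither reading would be justified. I would first tabulate biopsy against work-up AFP. If enough patients departed from the rule, I would compare them within overlapping AFP ranges, using a Cox or propensity model with log AFP, tumor size and number, and bridging therapy, with and without invasion. I would report cumulative incidence with other deaths as competing events, listing needle-track recurrences separately. If the rule was followed strictly, biopsy and AFP category are inseparable. The curves are then only descriptive, and estimating biopsy's effect needs comparable unbiopsied patients with lower AFP.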